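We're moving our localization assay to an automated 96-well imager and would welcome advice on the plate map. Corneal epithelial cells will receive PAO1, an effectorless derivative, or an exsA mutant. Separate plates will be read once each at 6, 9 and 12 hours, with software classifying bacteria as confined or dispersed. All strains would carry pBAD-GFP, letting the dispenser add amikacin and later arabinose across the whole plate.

Divide the map into two labeling groups. PAO1 and the effectorless derivative should carry GFP under a type III secretion system (T3SS) promoter and receive no arabinose. The exsA mutant leaves that promoter silent, so it can stay with pBAD-GFP.

In corneal cells, fewer secretion-competent PAO1 bacteria show cytoplasmic spread under the inducible label than under the reporter. Arabinose with that plasmid also reduces effector secretion in broth. As the exsA mutant remains in vacuoles, your uniform plate would in all likelihood return too small a separation between strains. A dead-cell channel won't flag this, because wild-type killing is much the same with both labels.

One practical program is to infect at a multiplicity of 10, exchange into 200 µg/mL amikacin at 3 hours, and bring the exsA columns to 1% arabinose 30 to 45 minutes later. Have the software classify invaded cells only.

Reporter wells omit T3SS-off bacteria, so title their output "dispersal among T3SS-expressing bacteria," and restrict the arabinose dispense to the exsA columns.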